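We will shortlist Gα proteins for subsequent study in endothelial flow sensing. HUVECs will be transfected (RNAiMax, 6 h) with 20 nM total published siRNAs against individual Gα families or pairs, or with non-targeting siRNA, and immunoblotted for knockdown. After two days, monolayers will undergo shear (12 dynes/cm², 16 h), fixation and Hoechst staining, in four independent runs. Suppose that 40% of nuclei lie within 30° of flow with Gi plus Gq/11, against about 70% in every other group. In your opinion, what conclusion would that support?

Let's first put a floor on the scale. A nuclear axis can lie anywhere from 0° to 90° to the flow, so random orientation gives us about 33% within 30°. A fall from 70% to 40% therefore removes roughly four fifths of the alignment above chance. We see that loss only when Gi and Gq/11 are targeted together.

Could the combination simply be toxic, or silence something unintended? We hold total siRNA at 20 nM, so the pair brings no extra RNA load. Each component is also present in its single-family group, at the same or a higher dose, and those cells align normally, as do cells given the other pairs. For off-target silencing to explain the result, we would need two individually harmless effects that almost abolish alignment in just this combination. That is possible, but much less likely than overlap between the intended targets. Cell loss severe enough to prevent alignment would also be evident in the Hoechst images we already collect.

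We should also ask whether the negative groups could hide a contributor through incomplete depletion. The immunoblots will reveal failed knockdowns, although a little residual Gα can still signal. This limits how firmly we exclude other families, but it does not undermine the positive result. If anything, the pair works despite each family receiving a smaller share of siRNA.

With knockdown confirmed, we would conclude that Gi and Gq/11 act redundantly in flow-induced alignment of HUVECs, as read from their nuclei: either family can sustain the response, while losing both largely prevents it. Both belong on our shortlist. A 16-hour endpoint does not tell us whether they act in initial sensing or in later reorientation, so rescue with individual siRNA-resistant subunits and early flow signalling are the natural next studies.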